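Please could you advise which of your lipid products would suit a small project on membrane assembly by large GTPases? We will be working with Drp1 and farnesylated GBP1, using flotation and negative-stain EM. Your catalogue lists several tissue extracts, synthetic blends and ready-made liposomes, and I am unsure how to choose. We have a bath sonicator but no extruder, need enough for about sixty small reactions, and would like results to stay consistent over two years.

I would recommend a synthetic blend for Drp1 and brain polar extract for GBP1. Buy a single lot, because tissue extracts vary between lots. Ready-made liposomes will not keep for two years.

For Drp1, choose the closest to 50% DOPC, 25% DOPE and 25% tetraoleoyl cardiolipin. For GBP1, 80% DOPC with 20% DOPS is a possible synthetic alternative, but negative charge does not ensure binding. With Folch fraction I, GBP1 activated by GDP·AlFx can form mostly free polymers instead of coats, though adding 25% cholesterol can restore binding. This preference varies between labs, so test your chosen lipids by flotation first.

Sixty 100 µL reactions at 1 mg/mL use 6 mg, so 10 mg of each mixture allows for repeats. Store single-use dried portions in sealed glass under argon at −80 °C.

Your bath sonicator will do for flotation and initial EM. Sonicate freshly hydrated lipid until translucent, keeping the time and volume constant. For Drp1 tubulation, use freezing and thawing instead, which leaves larger vesicles.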